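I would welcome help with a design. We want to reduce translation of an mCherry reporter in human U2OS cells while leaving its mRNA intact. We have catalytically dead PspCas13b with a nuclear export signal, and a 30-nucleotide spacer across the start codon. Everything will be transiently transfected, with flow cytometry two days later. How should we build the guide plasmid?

Many people would fret about collateral RNA cleavage, but your dead enzyme rules that out.

I would look at geography. You have a two-part tool whose parts start in different compartments, and only one carries a shipping label. Cells can turn out plenty of a molecule without moving it to where it functions, and it then appears less capable than it is. Even a properly addressed chloroplast protein can stop short of its membrane when leaf cells are left in the dark.

Your guide starts in the nucleus and must meet the ribosomes outside. With the standard U6 promoter, most of it never leaves, despite the tag on Cas13b. You would get anything from partial repression to none, and might abandon a workable approach.

Build a U1 cassette, whose capped guides are exported and repress better with the protein you already have. Take about 400 bp of the human U1 promoter and make the first transcribed base adenosine. Follow it with your spacer and then the direct repeat. Keep none of the snRNA body, in particular stem-loop 4 and the Sm site, which causes nuclear re-import. End with the native downstream region of about ten nucleotides and the U1 3′ box, adding no polymerase III terminator or polyadenylation signal.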